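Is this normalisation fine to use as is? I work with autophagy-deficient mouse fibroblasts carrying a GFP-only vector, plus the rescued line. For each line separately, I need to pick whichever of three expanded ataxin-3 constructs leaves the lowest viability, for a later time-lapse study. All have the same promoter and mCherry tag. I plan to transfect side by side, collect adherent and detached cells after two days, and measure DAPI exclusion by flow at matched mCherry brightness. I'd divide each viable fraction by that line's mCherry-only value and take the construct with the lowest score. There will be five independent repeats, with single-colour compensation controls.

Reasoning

Within each line and repeat, all three viable fractions get divided by the same number, so the normalisation cannot change their order. Any stress from the GFP vector or the rescue is also shared by the three constructs. That would matter if you were attributing a difference between lines to autophagy, but you are choosing within each line.

Could a construct score lowest for some reason other than its toxicity? Higher expression is the obvious candidate, and the common promoter, common tag and matched brightness deal with most of that. Inclusions can distort the fluorescence pulse, though this matters less with the usual area measurement. Your compensation controls cover spillover, and five side-by-side repeats should expose a lucky transfection.

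Then there are deaths you might not count. Collecting the floating cells closes the biggest gap. Ruptured cells can also lose soluble mCherry and slip out of the gate, so the viable fractions may all read somewhat high. To reverse the order, that loss would have to differ enough between constructs to outweigh their real differences in killing. With three similarly tagged, expanded ataxin-3 proteins, I expect the largest retention difference to be against free mCherry, which sits in the shared denominator. You can check this in the files you will already have, by seeing whether the overall DAPI-positive fraction tells the same story, allowing for transfection efficiency.

So yes, use the normalisation as it is and take the lowest-scoring construct in each line. I am certain about the arithmetic and fairly confident that the assay will give you a sound choice for the time-lapse.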